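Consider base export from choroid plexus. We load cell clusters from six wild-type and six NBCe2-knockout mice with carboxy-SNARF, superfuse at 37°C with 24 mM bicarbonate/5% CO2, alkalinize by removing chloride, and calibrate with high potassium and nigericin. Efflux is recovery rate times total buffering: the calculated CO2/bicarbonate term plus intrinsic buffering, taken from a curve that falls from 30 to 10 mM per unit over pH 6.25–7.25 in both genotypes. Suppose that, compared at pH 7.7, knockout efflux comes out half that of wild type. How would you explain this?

Calculated efflux depends on both recovery rate and buffering, and pH 7.7 lies beyond the measured intrinsic buffering curve. The size of that uncertainty depends on the bicarbonate term. With 24 mM bicarbonate at an external pH near 7.4 and CO2 equilibrated across the membrane, intracellular bicarbonate at pH 7.7 is about 48 mM. This contributes roughly 2.3 × 48, or 110 mM per pH unit. Intrinsic buffering is already down to 10 at pH 7.25, so any value from 0 to 20 changes the total by under 10%, and would affect both genotypes alike. To explain away a halving, knockout intrinsic buffering alone would have to reach about 130 mM per unit, which is implausible given the matching curves.

The bicarbonate term could be overstated if CO2 equilibration lagged behind recovery. However, choroid plexus is rich in carbonic anhydrase and the clusters are continuously superfused, so a large, genotype-specific lag is unlikely. Comparing at the same pH also matches the bicarbonate load, at a value well within SNARF's working range.

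The best explanation is a real reduction in base export: with essentially equal buffering, knockout cells recover about half as fast. NBCe2 normally exports sodium with bicarbonate across the apical membrane into cerebrospinal fluid, and its loss removes roughly half of net base efflux under these conditions. The remainder reflects other pathways, including chloride/bicarbonate exchange if chloride is restored during recovery. Adaptation of other transporters in the knockout could make NBCe2's exact normal share somewhat different.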